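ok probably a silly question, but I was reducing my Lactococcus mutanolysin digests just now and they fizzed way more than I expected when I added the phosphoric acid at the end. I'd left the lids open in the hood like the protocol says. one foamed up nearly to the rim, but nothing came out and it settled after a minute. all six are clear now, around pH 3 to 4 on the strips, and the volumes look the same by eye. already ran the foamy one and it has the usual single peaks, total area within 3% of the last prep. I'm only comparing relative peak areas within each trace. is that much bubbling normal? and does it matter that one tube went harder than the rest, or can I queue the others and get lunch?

Yes, that much bubbling is normal, so queue the others and get lunch. The acid destroys leftover borohydride and releases hydrogen, and one tube can easily foam more if the acid went in faster or it had a little more borohydride left.

You lost nothing, the pH is right, and the single peaks show that the foamy one reduced properly. Just make sure the rest have stopped bubbling before you cap them. Next time, adding the acid in small portions will keep the foam down.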